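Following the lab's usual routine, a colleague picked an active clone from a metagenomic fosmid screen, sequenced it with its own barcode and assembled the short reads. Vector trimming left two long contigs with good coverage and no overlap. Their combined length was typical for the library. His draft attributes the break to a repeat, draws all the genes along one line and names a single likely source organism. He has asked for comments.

The drawing and the organism assignment both need more evidence. The same contigs would arise from a circle containing a backbone, one fragment, another backbone and an unrelated fragment. Assembly merges the backbones, and trimming erases the boundaries. A typical combined length is compatible with this, provided everything together fits lambda's capacity of around 38 to 52 kb.

The untrimmed reads offer two quick clues. Count the contig ends adjoining vector: one interrupted insert gives two, whereas two inserts give four. Mixed clones also give four, so the DNA should come from a restreaked colony. Then divide median vector depth by median insert depth, expecting about one or two according to backbone number. Both checks rest on geometry and lack validation, and coverage bias can distort the ratio.

The deciding evidence is a complete long-read circle with vector retained and each backbone spanned into unique DNA on both sides. Verify it with a digest that distinguishes the alternatives. If there are two inserts, draw and classify them separately, flag edge genes as possibly truncated, and subclone to learn which confers the activity.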